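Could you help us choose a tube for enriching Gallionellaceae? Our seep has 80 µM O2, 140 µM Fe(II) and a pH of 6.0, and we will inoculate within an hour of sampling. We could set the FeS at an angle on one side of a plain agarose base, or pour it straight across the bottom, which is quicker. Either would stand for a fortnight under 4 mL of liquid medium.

Deterioration of the sample would be most people's first fear, but an hour leaves little time for that.

Look instead at the floor, since that is where your designs differ. When microbes cling to a precipitate in still water, they tend to follow it down, and the surface it rests on becomes their habitat. If that surface removes something they need, a good supply higher up is little help.

Your quicker tube is floored entirely with FeS, at which oxygen all but vanishes. Such tubes give weaker enrichments, probably because the cells settle there with their rust. The minutes saved in pouring would leave you more unwanted bacteria to dilute away.

Take the angled plug, and make sure that it leaves a shelf of uncovered agarose. Let 1–2 mL of 0.5% agarose set for half an hour, then add 0.5–0.8 mL of FeS in 1.3% agarose with the tube held at 45° until firm. Copy the seep's major ions in your medium. Start with air in the headspace, as lowering it to field oxygen would probably starve the bottom. In blank tubes, expect about 70–80 µM O2 and 40–150 µM Fe(II) at the shelf. Measure both there, and try another plug size or liquid depth if they miss your seep's values.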